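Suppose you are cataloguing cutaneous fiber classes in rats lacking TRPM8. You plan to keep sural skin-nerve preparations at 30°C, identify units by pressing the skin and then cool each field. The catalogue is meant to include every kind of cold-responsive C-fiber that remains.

**How do fibers enter this catalogue?** Pressing selects them before cooling tests them. In TRPM8 knockout mouse saphenous nerve, this can miss vigorous cold responders despite their mechanosensitivity, so check for the same gap in rats.

**What could hide them?** Prior adaptation in a 30–32°C bath is one candidate, and simple scarcity is another.

**What should you do?** At 33–35°C, search the same filaments by pressing and with ice held just above the tissue. Retest strong responders from 30°C. Commit to a second full survey only if ice adds fibers, and keep prevalence based on pressing.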